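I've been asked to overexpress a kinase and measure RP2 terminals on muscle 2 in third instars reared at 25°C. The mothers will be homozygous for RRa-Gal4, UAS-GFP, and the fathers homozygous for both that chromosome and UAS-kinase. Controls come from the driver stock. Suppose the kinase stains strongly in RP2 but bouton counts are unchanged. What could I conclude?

A null result makes me wonder whether the tool reached its target. Small tracer injections in mouse cortex miss the earliest-born neurons, which then get misclassified. The corresponding trouble here would be a single driver copy, which can label aCC alone at this stage and leave RP2 looking unresponsive.

But both parents are homozygous, so every larva has two copies, the condition that adds RP2. The controls match. Labs report differing patterns, and my planned kinase stain already checks ours.

I'll run the cross as given. Unchanged counts would mean that this much extra kinase has no detectable effect on RP2 bouton number.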